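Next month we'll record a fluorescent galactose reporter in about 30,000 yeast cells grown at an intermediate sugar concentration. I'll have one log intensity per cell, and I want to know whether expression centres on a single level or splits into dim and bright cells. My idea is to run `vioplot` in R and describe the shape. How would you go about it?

Don't count peaks from default `vioplot`. Equal Gaussian sets of dim and bright cells about 2.5 within-group standard deviations apart will appear as one bulge, even with 30,000 cells. Pass the unrounded log intensities to `diptest::dip.test`, which performs Hartigan's dip test, and redraw them using ggplot2's `geom_violin`. Both pick up a split of that size. If neither points to several modes, say there is "no evidence of multimodality". If you get a small p-value and separate peaks, call expression multimodal and cite the test and plotting function.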